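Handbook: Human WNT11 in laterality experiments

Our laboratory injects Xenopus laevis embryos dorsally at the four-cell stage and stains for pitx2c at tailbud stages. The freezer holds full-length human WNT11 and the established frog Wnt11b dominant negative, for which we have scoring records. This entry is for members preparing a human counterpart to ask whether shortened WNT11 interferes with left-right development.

1. Clone stops after residues 283 and 271, plus neighbors if affordable. Position 283 matches the frog endpoint and retains the conserved cysteine, yet inhibits weakly. Cutting 12 residues earlier helps the human protein but impairs the frog one, so alignment cannot choose for you.

2. Add no terminal residues, because a foreign tail can largely abolish activity.

3. Give siblings equal mRNA doses. Include full-length WNT11 and the frog inhibitor to show both directions of effect.

4. Blot the human proteins through a common epitope. Divide by loading controls and compare with full-length, since poor accumulation tends to accompany weak inhibition.

5. Tally left, right, bilateral and absent pitx2c separately. Inhibition raises the absent class, while overactivation mainly raises the bilateral class. Both disturb gastrulation.

6. Select an abundant construct that increases absent expression. Favor 271, remembering that few endpoints have been tested.

7. Confirm reduced nodal1 in the left-right organizer, using plasmid because its later, lower expression helps preserve that tissue. Wild-type rescue would support specificity.

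8. Base embryo numbers on each construct's pilot rates, because no reliable potency ratio exists.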